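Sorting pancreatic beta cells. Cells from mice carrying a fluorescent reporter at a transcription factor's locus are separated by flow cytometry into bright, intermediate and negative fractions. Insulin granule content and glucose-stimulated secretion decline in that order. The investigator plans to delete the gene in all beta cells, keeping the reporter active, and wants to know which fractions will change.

All three may change. A sorting gate, like survival of a locus-driven toxin, reduces graded expression to yes or no, and cells below the cutoff can still depend on the gene.

Assay the negative fraction by sensitive in situ hybridization, using knockout cells to define background. If it expresses the factor, predict that deletion lowers its already low granule content and weakens secretion. Measure a full glucose response curve, since some secretion should remain. This extends thin evidence from neurons, so check direction and size in a pilot.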